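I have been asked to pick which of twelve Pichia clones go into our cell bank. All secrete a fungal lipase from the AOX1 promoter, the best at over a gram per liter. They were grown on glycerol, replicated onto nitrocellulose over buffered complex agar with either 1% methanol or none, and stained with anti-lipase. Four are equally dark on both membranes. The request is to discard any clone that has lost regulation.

I can't discard those four on this evidence. A strong secretor can stain fully here without methanol, probably because slight derepression supplies enough accumulated protein to saturate the stain. I could be throwing away our best producers. I would expect visible grading, around 0.05–0.2% methanol, only from weak secretors. Evidence for this behavior is thin, so I'll check it directly. I'll use an empty-vector strain as the membrane's negative control, then judge regulation from Westerns of serially diluted supernatants, taken from induced and uninduced cultures of matched density.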